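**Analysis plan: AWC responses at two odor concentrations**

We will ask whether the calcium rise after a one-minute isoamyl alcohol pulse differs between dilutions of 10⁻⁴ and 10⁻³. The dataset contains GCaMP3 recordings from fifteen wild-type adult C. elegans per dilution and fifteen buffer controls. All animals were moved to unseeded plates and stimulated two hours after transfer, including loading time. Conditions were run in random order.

AWC's response to the end of a brief pulse can depend on food deprivation, with adults straight from a lawn averaging roughly zero at either dilution. All our animals had two hours off food, so the conventional analysis applies.

We will calculate ΔF/F₀ = (F − F₀)/F₀ from a fixed baseline, extract each animal's post-removal peak, and compare the dilutions with each other and with buffer, reporting confidence intervals. Because laboratories disagree about the feeding effect, anyone applying these estimates to fed worms should first check that condition directly.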